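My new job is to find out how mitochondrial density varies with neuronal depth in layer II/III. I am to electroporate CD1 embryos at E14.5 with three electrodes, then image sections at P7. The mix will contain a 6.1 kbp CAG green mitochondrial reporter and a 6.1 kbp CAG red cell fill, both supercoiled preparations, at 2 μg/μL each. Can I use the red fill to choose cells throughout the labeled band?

Choosing by the fill would mislead me if its plasmid were smaller than the reporter's. In embryonic mouse cortex, the smaller plasmid labels extra, deeper neurons even with the same promoter and molarity, and that would distort a depth profile. But both of mine are 6.1 kbp, so neither has a size advantage in moving through tissue, entering cells or expressing. Their equal masses are already equimolar. I will use the mix as written, select red neurons across the band, and measure their mitochondrial density against depth.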